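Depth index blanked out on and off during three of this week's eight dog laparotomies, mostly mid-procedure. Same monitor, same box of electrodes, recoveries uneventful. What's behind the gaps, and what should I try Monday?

Electrocautery is the best bet. It swamps the EEG, so the monitor withholds the index until it has enough clean signal again, which fits intermittent gaps in the middle of surgery. Those three cases may simply have needed more cautery. If you have the logs, compare the gaps with the surgical record. Cautery gaps start with activation and usually clear within a minute or so of stopping.

Next is electrode contact, which can deteriorate as the dog is shifted, the leads are tugged or the head gets damp. These gaps come with high impedance or a lead warning and persist when the cautery is quiet. Less likely is artifact from a warming blower, or from muscle activity during visceral traction. The blower reveals itself when you switch it off briefly, while muscle activity raises the EMG reading and should prompt a check of depth and analgesia.

On Monday, clip and degrease the skin, let it dry, secure the electrodes and tape a loop of slack in the lead. Check impedance after final positioning and reseal the electrode packet. Route the EEG cable away from the cautery leads, use a separate outlet, and put the return plate under the lumbar area or on a thigh, well away from the head. Ask for short bursts at the lowest effective power, or bipolar where practical.

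At each gap, note whether cautery was on and look at the raw trace and impedance. If it was off and the impedance is high, reseat or replace that electrode, or change to subdermal needles if your monitor accepts them. If contact is good but the trace is nearly flat with low EMG, check anesthetic dose and blood pressure, since SedLine, if that's your monitor, sometimes flags deeply suppressed EEG as artifact. That may not explain your gaps, so see whether they clear as continuous EEG returns with the electrodes untouched. If gaps continue with good contact and no interference or suppression, swap the patient cable.

Brief cautery gaps are expected and don't mean the monitor is faulty. Go by jaw tone, eye position, heart rate, blood pressure and end-tidal agent until the index returns. If you're analyzing the data, mark the gaps and the following minute as missing, but keep any true suppression in the analysis.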